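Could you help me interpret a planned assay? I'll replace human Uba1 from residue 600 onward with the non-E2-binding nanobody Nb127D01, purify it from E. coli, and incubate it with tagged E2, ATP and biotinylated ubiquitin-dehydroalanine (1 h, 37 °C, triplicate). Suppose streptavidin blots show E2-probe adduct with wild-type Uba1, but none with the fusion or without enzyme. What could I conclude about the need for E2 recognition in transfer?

The fusion tests E2 recognition only if it can still activate the probe and hold it ready for transfer, so the position of the junction matters. Human Uba1 has 1,058 residues, and its catalytic cysteine is Cys632. The ubiquitin-fold domain that recruits E2 occupies only about the last 110 residues. Replacing everything from residue 600 removes that domain, but it also removes Cys632, the surrounding catalytic cysteine domain, and the C-terminal portion of the adenylation fold.

Ubiquitin-dehydroalanine needs that machinery. It is first adenylated, then forms a thioester with Cys632, and is then passed to the E2 cysteine, where it can be trapped as a stable thioether. Your fusion cannot form the E1 thioester, so it would give no E2 adduct even if it bound E2 perfectly. The no-enzyme lane shows that labelling needs E1, and the wild-type lane shows that the probe and E2 work, but neither separates lost recognition from lost catalysis.

To make that separation, keep Uba1 intact to roughly residue 945–950 and replace only the ubiquitin-fold domain, choosing the exact junction from the structure. Confirm that the new fusion still loads, by looking for an ATP-dependent Uba1-probe adduct or a DTT-sensitive ubiquitin thioester on a non-reducing gel, at a level comparable to wild type. Ideally, also build the same fusion with a nanobody that binds the tag on your E2. If that restores transfer while the loaded Nb127D01 version still fails, you have strong evidence that recruitment is the missing step.

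With the construct as planned, you could conclude that E2 labelling depends on Uba1 and is lost when its C-terminal region is replaced. You could conclude nothing about the need for E2 recognition, because the fusion is catalytically dead.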